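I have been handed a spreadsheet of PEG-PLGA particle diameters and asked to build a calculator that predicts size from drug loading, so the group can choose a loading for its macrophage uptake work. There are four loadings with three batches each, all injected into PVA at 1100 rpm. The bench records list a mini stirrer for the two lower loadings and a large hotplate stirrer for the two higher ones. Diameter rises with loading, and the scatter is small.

Before fitting anything, I need to separate loading from equipment. A stirrer change alone might shift diameter by a third, and my calculator would credit that to the drug. Small scatter, matching rpm and doubts about a large speed error cannot exclude this. That figure is too weakly supported to use as a correction.

I will request triplicates of both higher loadings on the mini stirrer, with unchanged vessel, bar and needle, then fit log batch means from that instrument alone. Until then, I can compare loadings only within each stirrer.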